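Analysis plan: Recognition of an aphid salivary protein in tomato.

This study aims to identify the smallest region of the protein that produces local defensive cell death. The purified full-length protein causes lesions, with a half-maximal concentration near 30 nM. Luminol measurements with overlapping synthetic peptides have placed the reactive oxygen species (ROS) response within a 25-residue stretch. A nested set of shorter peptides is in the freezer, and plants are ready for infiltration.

Infiltrating the existing peptides is the natural first choice, but a free peptide can trigger ROS without killing even when its fusion kills. We will therefore map ROS with peptides and death with purified, uncleaved His-tagged maltose-binding protein (MBP) fusions at 1 µM. Each leaf will include identically purified MBP and the full-length fusion. A segment will count as inactive at this dose only if its mass-verified fusion repeatedly resembles MBP while a longer fusion kills. Because the evidence covers one elicitor family, we will also compare the free and fused core.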